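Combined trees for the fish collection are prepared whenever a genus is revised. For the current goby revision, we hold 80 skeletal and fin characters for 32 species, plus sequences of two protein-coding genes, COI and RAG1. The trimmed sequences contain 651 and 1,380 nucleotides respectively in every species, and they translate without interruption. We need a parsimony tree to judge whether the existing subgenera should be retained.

Use the ordinary combined analysis, with each gene aligned by codon and morphology added as another partition.

1. Line up the translations and keep the corresponding nucleotide columns. Both genes have constant length and intact reading frames, so positional homology is straightforward.
2. Load the genes without further subdivision. Extra preparation matters when length-variable ribosomal RNA is aligned during the tree search, because bases can then move to accommodate morphology and mask conflict. In that case, secondary structure is used to fix reliable positions and isolate uncertain regions. Our genes present no gaps to place and no variable ribosomal helices to separate.
3. Search all three partitions together under equal costs, giving morphology a weight of one. Each change then counts the same, whatever its source.
4. Run each partition alone as well. Genes and bones can still disagree, and any disagreement will remain visible in these columns.
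5. Calculate Bremer support and the usual site jackknife, which is appropriate for fixed columns. Judge the subgenera by the groups recovered and their support.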